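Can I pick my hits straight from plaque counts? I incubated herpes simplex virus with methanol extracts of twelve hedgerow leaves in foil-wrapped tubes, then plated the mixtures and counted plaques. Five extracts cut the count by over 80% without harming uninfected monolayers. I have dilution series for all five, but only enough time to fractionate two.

Not yet. Leaf extracts usually contain pheophorbide A, and traces of this chlorophyll derivative could explain your entire reduction, despite the foil. Measure it by HPLC at 650 nm against a standard. Labs disagree about its effect, so check by running a pure-pigment curve in your own plaque assay. Multiply each extract dose by its pigment mass fraction, read the predicted reduction from that curve, and subtract it from the observed reduction. Dilute further if predictions approach 100%. Choose the hits with the largest remainders, provided these exceed measurement and prediction uncertainty.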